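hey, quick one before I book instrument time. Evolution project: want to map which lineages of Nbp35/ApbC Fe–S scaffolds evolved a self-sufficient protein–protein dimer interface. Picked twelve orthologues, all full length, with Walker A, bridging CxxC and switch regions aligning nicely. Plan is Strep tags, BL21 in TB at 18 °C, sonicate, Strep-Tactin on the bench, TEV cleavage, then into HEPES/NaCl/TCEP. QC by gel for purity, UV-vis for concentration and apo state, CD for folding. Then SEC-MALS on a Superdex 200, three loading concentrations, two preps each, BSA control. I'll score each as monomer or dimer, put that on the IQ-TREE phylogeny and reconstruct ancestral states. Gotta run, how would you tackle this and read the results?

SEC-MALS will give the mass of each species regardless of shape, but the evolutionary question depends on what holds a dimer together. In this family, the CxxC motifs of two subunits meet to form a site with four thiolates, so anything occupying that site could join proteins whose own interface is weak.

A surviving Fe–S cluster is the obvious candidate, but aerobic purification should destroy much of it, and substantial retention would show near 400 nm. Intersubunit disulfides are unlikely with fresh TCEP. Retained nucleotide could favour dimerisation, but should raise the absorbance at 260 nm relative to 280 nm. Tag effects are removed by cleavage, and the three loadings should help reveal weak association.

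Zinc is harder to dismiss. It is available in TB-grown cells, binds tightly to vacant cysteine sites, and could bridge two CxxC motifs in place of the cluster. It has no visible absorbance, and neither HEPES nor TCEP would strip it effectively. A zinc-bridged dimer could therefore look pure, folded and apo, and persist across all loadings in both preps. Because zinc retention may vary among orthologues, the tree could show convincing gains and losses that actually reflect metal binding. How often this would happen is uncertain, but it is plausible enough to address before booking.

Keep the workflow with two additions. First, incubate the proteins with a few millimolar EDTA under reducing conditions, then exchange into metal-free buffer before CD and SEC-MALS. Second, measure zinc and iron in the dimer fractions by ICP-MS, since a buried metal may resist chelation and one ion per dimer is enough. Score a dimer as self-sufficient only if it persists with metal well below that level, leave metal-retaining dimers unresolved, and read monomers as showing no association over the tested range. Those states should be a reasonably secure basis for reconstruction.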